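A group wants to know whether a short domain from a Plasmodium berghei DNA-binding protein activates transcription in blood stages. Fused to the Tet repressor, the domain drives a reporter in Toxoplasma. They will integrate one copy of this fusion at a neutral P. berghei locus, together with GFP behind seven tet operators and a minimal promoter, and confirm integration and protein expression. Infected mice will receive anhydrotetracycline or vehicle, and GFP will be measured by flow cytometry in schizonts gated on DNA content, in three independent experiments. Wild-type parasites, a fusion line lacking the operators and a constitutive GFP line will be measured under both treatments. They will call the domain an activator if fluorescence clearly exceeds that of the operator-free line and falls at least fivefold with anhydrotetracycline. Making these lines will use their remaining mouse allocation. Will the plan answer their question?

A positive result would mean that GFP expression depends on the operators and falls when anhydrotetracycline releases the fusion from them. I think the design can establish that well. Wild-type parasites measure autofluorescence, and the constitutive line would reveal whether the drug dims GFP or harms the parasites generally. Gating on DNA content limits differences in stage, while a single copy at a neutral locus removes most variation from dosage and position. If a parasite factor simply recognised the operators, I would not expect a fivefold response to the drug.

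Does that make the short domain responsible? Both comparisons remove the whole fusion from the promoter, one by deleting its binding sites and the other by preventing binding. Neither separates the domain from the Tet repressor carrying it. The repressor alone is generally a poor activator in familiar systems, but nothing here shows that it is inert at this promoter in P. berghei. Proteins bound at seven adjacent sites could displace a nucleosome or otherwise expose a weak promoter. The Toxoplasma result makes real activation more plausible, but it comes from different chromatin and different transcription machinery.

If binding alone raised expression, fluorescence would exceed that of the operator-free line and fall with anhydrotetracycline. Both criteria could be met, in all three experiments, with a domain that contributes nothing. I consider this less likely than true activation, but it bears directly on the claim, and no mice would remain to check it.

The missing comparison need not require an extra line. Repressor alone with the full reporter is more informative than the fusion without operators, and drug treatment already shows what the promoter does when unoccupied.

As written, the plan cannot assign activation to the domain. I would replace the operator-free line with that repressor-only line at the same locus, confirming comparable protein expression. They should call the domain an activator only if the fusion gives clearly more fluorescence than the repressor alone and loses that advantage with anhydrotetracycline.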